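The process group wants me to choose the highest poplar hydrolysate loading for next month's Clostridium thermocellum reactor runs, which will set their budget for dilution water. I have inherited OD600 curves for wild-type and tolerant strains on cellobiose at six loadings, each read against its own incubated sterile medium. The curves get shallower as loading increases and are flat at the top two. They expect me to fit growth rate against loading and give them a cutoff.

Before fitting anything, I need to rerun the series and subtract each sample's own supernatant reading. Both strains can bleach poplar hydrolysate enough to read negative against sterile medium. My flat curves could therefore contain modest growth, and the shallow ones could understate it. Fitting them might set the cutoff too low and commit us to unnecessary water.

At inoculation and every later sampling, I will read the mixed culture against water, pellet the cells, and promptly read the liquid at matching dilution and path length. The difference is cell OD. Sterile media will go through the same steps to catch precipitates. Where cell OD rises beyond replicate noise, I will take the slope of its natural logarithm against time during exponential growth, then plot those rates against loading.

I cannot repair the old curves with a fixed offset. The medium's absorbance against water caps the error, but its actual size is poorly known. Since the subtraction is also unproven on our liquor, I will check washed-pellet protein near the cutoff. The top loadings may really prevent growth, though I can only claim that for the time observed.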